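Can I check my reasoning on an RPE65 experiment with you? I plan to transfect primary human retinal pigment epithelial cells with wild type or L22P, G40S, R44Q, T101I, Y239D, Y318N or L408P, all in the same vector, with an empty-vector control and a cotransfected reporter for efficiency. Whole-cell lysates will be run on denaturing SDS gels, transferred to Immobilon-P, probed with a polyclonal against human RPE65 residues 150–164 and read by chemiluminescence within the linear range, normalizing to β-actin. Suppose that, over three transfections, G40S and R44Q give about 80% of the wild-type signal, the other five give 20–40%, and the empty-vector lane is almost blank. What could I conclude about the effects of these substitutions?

My first question is whether weaker bands could reflect poorer antibody binding. That would require a 2.5- to 5-fold loss of recognition, but residues 150–164 are identical in every construct, and the nearest substitution, T101I, is about fifty residues away. SDS denaturation removes the folding differences that might mask the epitope, so I can dismiss that.

Could endogenous RPE65 or uneven delivery explain the pattern? The nearly blank empty-vector lane makes the endogenous contribution negligible, and the reporter would expose a severalfold transfection difference.

With comparable reporter readings, I'd conclude that L22P, T101I, Y239D, Y318N and L408P reduce steady-state RPE65 protein to about 20–40% of wild type in these cells, while G40S and R44Q leave abundance close to normal. Misfolding followed by faster degradation is the likeliest explanation for the five low mutants, though I'd want transcript measurements and a chase experiment before claiming that mechanism. I wouldn't call G40S and R44Q harmless, because a protein can accumulate normally and still be inactive, which would take an isomerase assay to settle.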